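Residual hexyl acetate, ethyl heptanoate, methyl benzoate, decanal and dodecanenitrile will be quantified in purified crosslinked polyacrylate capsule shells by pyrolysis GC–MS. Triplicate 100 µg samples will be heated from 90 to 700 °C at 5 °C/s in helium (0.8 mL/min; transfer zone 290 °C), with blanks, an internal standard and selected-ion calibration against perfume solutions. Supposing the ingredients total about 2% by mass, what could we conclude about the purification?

The calibration assumes that perfume held in a shell reaches the detector as efficiently as perfume applied in solution. The main difference is that the standards evaporate almost at once, whereas trapped molecules may stay until the polymer softens or breaks down. Any decomposition or reaction during that delay would lower the result, and neither the solution standards nor an externally added internal standard would fully cancel it.

The heating conditions make a large loss unlikely. The ramp takes about two minutes, with roughly 50 seconds passing before the sample reaches 350 °C, around where polyacrylate breakdown becomes rapid. These five compounds boil between roughly 170 and 280 °C, have only thin walls to cross, and are swept away in inert gas as they emerge. Little should remain to experience the highest temperatures. The esters and nitrile are robust under those conditions, while decanal is the most plausible candidate for some loss. For a true residue of 10% to read as 2%, four fifths of the total would have to disappear, which is implausible for this mixture.

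The other difference is that shells produce polymer fragments that the standards lack. These could share ions with the analytes, although chromatographic separation and matching qualifier-ion ratios should distinguish them. At 2%, each sample contains about 2 µg of perfume, ample for selected-ion measurement. Any interference would also tend to overstate the residue, making the purification look worse than it is.

The reasonable conclusion is that purification removed the great majority of these ingredients, leaving a small but measurable residue of about 20 mg per gram. If the original capsules were, for illustration, 80–90% perfume, that would represent more than 99% removal relative to shell mass. The shells can be described as about 98% non-perfume material if these five compounds make up the whole fragrance, though the assay does not account for water, solvent or surfactant.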